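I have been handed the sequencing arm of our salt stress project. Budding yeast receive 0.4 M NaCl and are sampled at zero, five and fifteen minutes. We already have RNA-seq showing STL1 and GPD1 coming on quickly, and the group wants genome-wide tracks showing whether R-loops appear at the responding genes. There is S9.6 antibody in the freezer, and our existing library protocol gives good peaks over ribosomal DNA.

Ordinarily I would sequence S9.6 pull-downs of purified DNA, but that can miss freshly induced hybrids, probably because they dissociate during unfixed extraction. Neither deeper sequencing nor good ribosomal peaks would make a flat STL1 track trustworthy.

I need R-ChIP. I'll express FLAG-tagged RNase H1, fix each time point with 1% formaldehyde before pelleting, sonicate, and sequence the anti-FLAG precipitate with its input. The benefit is unproven for salt stress, so I'll first check by qPCR that occupancy climbs after salt, above intergenic background and a salted empty-vector culture.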